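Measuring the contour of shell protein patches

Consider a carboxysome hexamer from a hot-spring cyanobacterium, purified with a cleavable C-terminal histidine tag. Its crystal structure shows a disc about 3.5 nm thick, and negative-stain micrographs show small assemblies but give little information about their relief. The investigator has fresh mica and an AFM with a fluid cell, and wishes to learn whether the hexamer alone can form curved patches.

The most consequential choice is to leave the tag and linker attached. In mildly acidic buffer, the tag binds negatively charged mica and is thought to suspend the sheet loosely enough for it to bend. Cleavage seems cleaner, but it can prevent adsorption. Compensating with magnesium and additional protein can then yield flat sheets from a protein capable of curving.

Deposit 50–100 ng in phosphate or MES at pH 6.5, omitting divalent cations and fixative. Allow tens of minutes for islands to develop. Should none appear, lower the pH to 6.0 or raise the loading slightly before resorting to magnesium.

Measure heights against exposed mica. For this hexamer, a layer roughly 4–5 nm high would suggest tethering. Section each patch in a single scan and calculate its slope as arctan(rim rise / horizontal distance). Rims rising much less than 3.5 nm are unlikely to be second layers, and dishing in isolated patches is unlikely to reflect crowding. Such observations show that the protein can curve on mica, without establishing its shape in cells.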